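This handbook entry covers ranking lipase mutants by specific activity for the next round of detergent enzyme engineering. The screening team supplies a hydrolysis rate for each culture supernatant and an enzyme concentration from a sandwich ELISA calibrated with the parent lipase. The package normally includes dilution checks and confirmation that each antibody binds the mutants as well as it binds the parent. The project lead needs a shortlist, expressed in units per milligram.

1. Treat the initial ranking as provisional. Concentration is the denominator, so a mutant that the ELISA underreads fourfold looks four times as active.
2. Do not accept the supplied checks as calibration. Single-antibody binding does not test detection after capture, which may alter distant epitopes, and a constant bias passes dilution checks. How often this happens is poorly known.
3. Purify the parent and each contender using the screening host and process, since glycosylation may also affect detection. Quantify each by A280 to obtain an antibody-independent value.
4. Run their dilution series together in enzyme-free broth, so that matrix and plate are matched. Fit four-parameter logistic curves and check parallelism.
5. Calculate r = concentration read from the parent curve / known concentration. Keep the parent standard only where r is within tolerance of one.
6. Where r is constant, use corrected specific activity = reported specific activity × r. Otherwise, reassay against the mutant's own curve, because no single correction applies.
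7. Confirm recovery of about five spike levels over several days, then rank. This keeps poor detection from being selected as better catalysis.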